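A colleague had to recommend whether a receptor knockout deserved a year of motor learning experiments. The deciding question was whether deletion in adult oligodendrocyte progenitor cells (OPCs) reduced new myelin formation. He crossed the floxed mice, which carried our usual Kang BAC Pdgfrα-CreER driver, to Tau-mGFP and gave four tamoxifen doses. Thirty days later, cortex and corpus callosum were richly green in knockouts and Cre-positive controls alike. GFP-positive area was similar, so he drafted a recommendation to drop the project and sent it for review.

These images cannot support the recommendation, because their GFP cannot be assumed to represent new myelin. The Kang driver earned its reputation for specificity with Rosa26-YFP. With Tau-mGFP, it can give extensive, apparently nonspecific labeling that buries the OPC lineage. Two genotypes could look equally green while making very different numbers of oligodendrocytes.

Repeating the work with one dose, or collecting at day 7, is unlikely to help. Experience with this problem is narrow, and neither the labeled cell types nor the dependence on tamoxifen is established. Recombination in tau-rich neurons is plausible but untested.

He should rebuild the tracing cross with the less efficient Rivers Pdgfrα-CreERT2 driver, confirming from the supplier's records that it really is the separate line. Before expanding it, he should stain a pilot for GFP and PDGFRα at days 7 and 30, include vehicle and Cre-negative controls, and insist on individually distinguishable cells.

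Cell counts should then replace area measurements. Green cells will include PDGFRα-positive OPCs, PDGFRα-negative premyelinating cells without internodes, and myelinating cells with internodes. Their proportions can be compared once the labeled share of OPCs is shown to match across genotypes.

He also needs a deletion estimate that does not rely on GFP. Using a functional response of the receptor, he can calculate:

Rivers deleted fraction ≈ (mean reduction with Rivers ÷ mean reduction with Kang) × Kang deleted fraction.

With perhaps half of OPCs left intact, another negative result would still be inconclusive. The decision should therefore await Kang animals bred without Tau-mGFP. He should supply EdU in their water at 0.2 mg/mL for about 24 days starting on day 7, verify nearly complete OPC labeling, and compare the densities of EdU-positive, CC1-positive cells. OPC density and survival should be assessed with this driver too. Only then can he advise on the behavioral work.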